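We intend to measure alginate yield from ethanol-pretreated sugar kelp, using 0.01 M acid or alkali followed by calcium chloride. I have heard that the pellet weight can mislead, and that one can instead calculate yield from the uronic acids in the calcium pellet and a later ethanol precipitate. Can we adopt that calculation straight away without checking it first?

Check it first, because the calculation is a promising option whose accuracy depends on your recovery. These pellets do measure only about a twentieth mannuronic acid or less, with more fucose, and some alginate reaches the ethanol precipitate. Weighing probably runs high, though hydrolysis losses could make sugars read low.

Wash half of each of three pellets. Measure dry mass and ash, plus fucose and both uronic acids in pellets and supernatants, hydrolysing a known alginate alongside. If washed pellets stay alginate-poor or alginate stays dissolved, try the recovery-corrected calculation on both precipitates.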